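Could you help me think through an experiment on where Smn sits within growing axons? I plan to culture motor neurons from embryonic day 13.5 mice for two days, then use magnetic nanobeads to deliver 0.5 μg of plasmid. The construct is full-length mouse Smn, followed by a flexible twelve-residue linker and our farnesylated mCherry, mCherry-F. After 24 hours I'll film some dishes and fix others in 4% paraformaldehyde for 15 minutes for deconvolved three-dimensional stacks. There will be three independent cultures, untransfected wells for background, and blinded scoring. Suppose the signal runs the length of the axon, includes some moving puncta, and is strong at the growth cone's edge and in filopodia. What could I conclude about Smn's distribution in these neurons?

Let's imagine we report that Smn concentrates at the growth cone edge, and it turns out to be wrong. The untransfected wells were dark, the three cultures agreed and the blinded scores were consistent. What could they all have missed? They establish that the signal comes reproducibly from our construct, but none tells us which part of the construct chose its location.

So we draw it out: Smn, linker, mCherry, and then the farnesylation signal. That signal is a membrane-targeting sequence, and it sits at the extreme C terminus, exactly where it works. We have given Smn, which normally occupies the cytoplasm, ribonucleoprotein granules and nuclear gems, a lipid anchor. A flexible linker helps the domains fold, but it still tethers them together.

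How much could that explain? We would expect mCherry-F alone to run along the axon, outline the growth cone, light up membrane-rich filopodia and travel on vesicles as moving puncta. That is the entire observed pattern, so this is a likely explanation. Native Smn does enter axons and growth cones, which makes the images look convincing, but we cannot separate its contribution. Overexpression could add some puncta too, though lowering the dose would leave the anchor in place.

We can therefore conclude only where a membrane-anchored Smn fusion goes. The edge and filopodial enrichment most likely come from the tag, and we cannot call the puncta Smn transport granules. We should rebuild with ordinary, non-farnesylated mCherry, or mutate the CAAX cysteine to serine, and express it at low levels. Alongside it we should image mCherry-F alone and soluble mCherry, and stain endogenous Smn in untransfected neurons with a validated antibody. Gemin2 colocalisation would help identify real complexes. We would expect a more granular, cytoplasmic pattern with much less membrane outlining.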